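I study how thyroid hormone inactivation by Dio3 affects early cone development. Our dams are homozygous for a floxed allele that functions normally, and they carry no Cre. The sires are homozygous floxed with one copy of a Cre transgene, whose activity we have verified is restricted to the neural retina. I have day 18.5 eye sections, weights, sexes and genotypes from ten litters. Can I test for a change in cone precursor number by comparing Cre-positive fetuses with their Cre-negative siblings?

Yes, those siblings are the right controls. Littermates become misleading when a mutation changes the pregnancy they all share. That can happen when global Dio3 heterozygotes are intercrossed, because the enzyme controls hormone exposure in the uterus and placenta. Even wild-type fetuses may then develop abnormally, and it takes parallel wild-type matings to reveal it.

In your cross, deletion occurs only in the fetal retina. The dam, her uterus and every placenta retain working Dio3, so there is no plausible litter-wide disturbance for an extra wild-type cross to uncover. Comparing within litters also removes variation in mating time and maternal condition.

Count cone precursors blind to genotype at matched retinal positions, and average the sections to get one value per fetus. Fit Cre status and sex as fixed effects, with litter as a random effect. Report the Cre-positive minus Cre-negative difference and its confidence interval. As with any conditional knockout, make sure the driver alone does not alter your readout before crediting the difference to the deletion.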